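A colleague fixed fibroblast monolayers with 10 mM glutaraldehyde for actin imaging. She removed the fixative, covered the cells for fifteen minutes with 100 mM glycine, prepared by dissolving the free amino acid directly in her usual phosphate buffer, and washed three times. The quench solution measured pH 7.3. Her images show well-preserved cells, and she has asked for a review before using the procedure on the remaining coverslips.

Keep the generous glycine excess and the thorough washes that follow it. Removing the fixative first leaves little free glutaraldehyde, and 100 mM glycine supplies ample amine for what remains. A monolayer also offers little barrier to diffusion.

There is reason to question a large excess when the quencher is an amine hydrochloride, such as lysine hydrochloride. Raising its concentration raises the salt concentration too, which can slow the reaction. The same concern applies to a free base neutralized with hydrochloric acid. Those cases call for timed measurements across several doses, with a control matched for salt.

Her reagent, however, is free glycine dissolved straight into buffer. Near neutral pH it carries almost no net charge and brings no chloride, so the salt level remains essentially that of the buffer. A salt-matched control would have nothing extra to match.

She should process the remaining coverslips as before, keeping fixation and quench times consistent. The customary unstained coverslip will show whether background fluorescence is acceptable for her imaging.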